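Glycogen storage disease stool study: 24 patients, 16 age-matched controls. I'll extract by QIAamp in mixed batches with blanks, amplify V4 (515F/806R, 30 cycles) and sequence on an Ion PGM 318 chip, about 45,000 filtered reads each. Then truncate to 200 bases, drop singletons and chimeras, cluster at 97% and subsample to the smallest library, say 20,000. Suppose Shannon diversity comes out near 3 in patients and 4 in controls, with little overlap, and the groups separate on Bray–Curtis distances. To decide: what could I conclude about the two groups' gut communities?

Let's put a size on the difference first. With natural logarithms, Shannon values of 3 and 4 correspond to about 20 and 55 equally abundant taxa. An artifact would have to be large and act differently on the patients' stool.

We start at extraction. QIAamp lysis without bead beating can underrepresent tough Gram-positive cells, which distorts individual proportions. However, both groups get the same treatment in mixed batches, so it is unlikely to create this separation from similar communities. Reagent DNA matters little against stool's bacterial load, and we have blanks.

Next we ask what is special about the material. Many patients take large doses of uncooked cornstarch. Residual polysaccharide could inhibit PCR, and these primers can amplify plant organelle DNA. But column cleanup removes most inhibitors, and partial inhibition mainly reduces yield. Refined starch carries little DNA, and a single contaminating sequence would need roughly 40% of the reads to pull Shannon from 4 to 3. That is unlikely and would be obvious when we assign taxonomy and remove organelle reads.

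Then we come to amplification and sequencing. Thirty cycles produce some chimeras, and the PGM makes homopolymer errors, both of which can inflate the count of rare clusters. Truncation, filtering and 97% clustering limit this, and the remainder affects both groups. Shannon and Bray–Curtis depend mostly on the commoner taxa, which 20,000 reads sample well.

So we could conclude that the patients' fecal bacterial communities are substantially less diverse than the controls' and differ in composition. We would check whether lower richness, dominance by a few taxa, or both drive that difference. It is an association with the disease as treated, since cornstarch, dietary restrictions, medication and bowel inflammation could all contribute, and it does not tell us about absolute bacterial numbers.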